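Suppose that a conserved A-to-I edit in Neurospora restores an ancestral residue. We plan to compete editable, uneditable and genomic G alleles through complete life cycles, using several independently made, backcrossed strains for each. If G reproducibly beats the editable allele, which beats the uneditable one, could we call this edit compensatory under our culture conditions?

Stray background mutations are the obvious objection, but independent backcrossed strains answer it.

Calling a restorative edit compensatory resembles a known mistake, that of taking former tolerance for current superiority. Useful editing can restore old residues too. With sequences alone, you would keep all sites, bound the number that must prefer G if editability had no value, and test for the implied substitutions. Labs disagree on those replacement rates in cephalopods, so check species sampling and ancestral editing calls before citing them in support.

That mistake, though, requires ancestry to be standing in for a fitness comparison, and you will make the comparison directly. The editable allele beating the uneditable one would show that supplying the edited residue helps. Genomic G beating both would show that encoding it outright is better still. That is what compensation means, so with that result, go ahead and report this edit as compensatory under the conditions tested.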